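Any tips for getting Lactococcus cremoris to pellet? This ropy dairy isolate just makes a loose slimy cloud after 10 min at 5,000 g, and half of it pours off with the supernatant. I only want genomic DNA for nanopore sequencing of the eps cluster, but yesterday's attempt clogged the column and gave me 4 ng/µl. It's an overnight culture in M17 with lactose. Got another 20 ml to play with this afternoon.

Dilute and wash off the exopolysaccharide, which is probably causing both problems. Mix 5 ml of culture with 20 ml of 1 M NaCl, vortex well and spin at 12,000 to 15,000 g for 20 minutes in suitably rated tubes. Pipette off the supernatant, repeat, then rinse in TE.

Digest with 20 mg/ml lysozyme for 45 minutes at 37 °C, followed by proteinase K, RNase and your lysis buffer. Spin out debris before adding ethanol, and split between two columns. If it is still slimy, use CTAB with at least 0.7 M NaCl, then chloroform extraction and isopropanol precipitation.

Save a drop to inoculate glucose M17 as a backup. Grown at 30 °C and harvested around OD600 0.5, the cells should be less ropy and lyse more easily.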